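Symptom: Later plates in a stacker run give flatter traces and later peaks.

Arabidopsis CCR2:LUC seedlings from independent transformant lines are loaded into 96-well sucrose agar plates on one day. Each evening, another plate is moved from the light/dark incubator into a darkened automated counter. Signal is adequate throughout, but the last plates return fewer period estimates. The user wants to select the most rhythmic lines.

Suspect the wait before rejecting those lines. Up to about three light/dark cycles in the wells, each can add damping and roughly an hour of delay. Repeat with staggered sowing, loading six-day-old seedlings just before the dusk when their recording starts.

Rank lines by (sum of fitted relative amplitude errors + failed fits) / total seedlings, where lower is stronger, and report failure percentages. Averaging successful fits alone conceals the poorest rhythms. Evidence across setups is limited, so confirm the cause using one line, matched for age, after zero to three cycles in wells.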